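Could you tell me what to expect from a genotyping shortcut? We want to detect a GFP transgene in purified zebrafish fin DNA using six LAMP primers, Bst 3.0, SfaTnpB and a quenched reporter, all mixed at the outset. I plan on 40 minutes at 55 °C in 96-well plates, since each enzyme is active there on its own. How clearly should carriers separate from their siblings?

Your temperature comes from overlapping two ranges that were established separately. Components near their limits can behave differently once combined, and the overlap may be unnecessary anyway. If the downstream component acts many times for each molecule it receives, the upstream one can afford to run far below its best.

In your wells, Bst should make plenty of DNA, but SfaTnpB must function hot, alongside primers and polymerase that can suppress it. Expect little or no separation at 55 °C, with carriers liable to be scored as wild type. It isn't known whether heat or accumulated amplicon causes that failure.

Treat 55 °C as a ceiling. The combined assay prefers roughly 48 °C, which is unusually cold for LAMP, because the nuclease needs less product than would make a visible ladder. Your primers may shift that figure, so run everything together at 42, 44, 46, 48, 50, 52 and 54 °C, comparing about 1,000 copies with no template.

Also challenge the nuclease with heat-inactivated amplicon, with and without primers and polymerase. If they lower the signal, cut primers to about a third and the other LAMP reagents by 30%, keeping 250 nM nuclease, 750 nM guide and 250 nM reporter. Retest the cooler settings on diluted template, and confirm the most sensitive on fish already genotyped by PCR.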